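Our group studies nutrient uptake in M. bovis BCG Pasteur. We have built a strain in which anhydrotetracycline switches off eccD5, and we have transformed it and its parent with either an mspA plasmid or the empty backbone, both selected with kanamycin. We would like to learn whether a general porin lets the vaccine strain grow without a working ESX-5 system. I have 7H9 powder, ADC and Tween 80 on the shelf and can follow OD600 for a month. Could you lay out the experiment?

Leave the powder on the shelf and prepare a broth with neither copper nor zinc added. At ordinary 7H9 levels, each can inhibit an MspA-expressing ESX-5 knockdown, making full rescue look late and partial. A recipe lacking only copper still has that fault. This is known from one M. tuberculosis strain on glycerol, so step 5 checks whether BCG behaves likewise.

1. Dissolve in each litre 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂. Supplement with 0.5% glycerol and 0.01% tyloxapol. Skip iron, ADC and Tween too.

2. Allow for slower growth and a lower plateau, and make comparisons only within one medium. If the parent struggles, supply 40 mg/L ferric ammonium citrate, as iron should be tolerated.

3. Give the cultures to be repressed 100 ng/mL anhydrotetracycline for three days. Wash all cultures, start them at OD600 0.01, and renew the drug weekly in the repressed arms.

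4. Grow all four transformants with and without repression, and include cultures lacking glycerol. Keep kanamycin identical throughout, because it can chelate copper and mask sensitivity.

5. In parallel, restore one metal at a time, using 4 µM copper sulfate, 3.5 µM zinc sulfate or 40 mg/L ferric ammonium citrate. Watch for the unrepressed conditional strain lagging with mspA relative to the backbone. The parent with mspA can grow perfectly in a broth that inhibits the conditional strain.

6. Call it rescue if the repressed porin strain keeps pace with unrepressed controls, the repressed backbone strain stays inhibited, and nothing grows without glycerol.

7. Confirm continued EccD5 depletion by immunoblot and check for the lipid PDIM, since losing it raises permeability independently. Treat very late growth as possible adaptation or suppression.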